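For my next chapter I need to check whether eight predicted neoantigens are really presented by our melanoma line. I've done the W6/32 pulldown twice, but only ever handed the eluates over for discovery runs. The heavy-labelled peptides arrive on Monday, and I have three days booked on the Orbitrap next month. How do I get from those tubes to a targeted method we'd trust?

Build the method on the heavy peptides, then spike them into fresh eluates. Dissolve on Monday, usually in a little DMSO, and freeze low-bind aliquots. Before your booking, prepare three pulldowns of roughly 100 million cells, plus a negative control line.

On day one, infuse the standards and sweep NCE from 4 to 42, maximising each precursor's fifth strongest fragment. Precursors with more charges than Arg, Lys and His residues fragment easily and can peak in the mid-teens. Then inject 50 to 100 fmol each to choose charge states and five or six fragments in Skyline. Schedule light and heavy with four-minute windows, 60,000 resolution and 120 ms fills.

On day two, run dilutions in control eluate for detection limits, checking heavy-only injections for light contamination, the classic false positive.

On day three, run samples with 1 to 10 fmol heavy, separated by blanks. Require co-elution, matching fragment ratios and errors within 5 ppm. For negatives, try more cells or interferon gamma.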